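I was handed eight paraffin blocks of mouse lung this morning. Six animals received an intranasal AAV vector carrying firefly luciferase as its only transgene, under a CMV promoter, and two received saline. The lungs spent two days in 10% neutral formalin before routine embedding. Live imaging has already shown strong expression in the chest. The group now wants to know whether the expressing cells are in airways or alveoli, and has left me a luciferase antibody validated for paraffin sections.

Does this need two days of staining? With abundant TagGFP2 or mScarlet, I would first dewax, rehydrate, mount with DAPI and look. Enough of their fluorescence can outlast embedding to answer the question in an hour, and heat retrieval might destroy it. Labs have mixed results with that, so I would check it against a stained neighboring section from a known positive.

But the transgene here is luciferase. It makes light by acting on luciferin and is not a fluorescent protein, so there is no native fluorescence to preserve, however strong the expression. Immunostaining is the right way to start.

1. I will cut 5 μm sections from all eight blocks, with spares and one extra treated section to run without primary antibody.
2. I will melt the wax at about 60°C, clear it in two changes of xylene, and take the slides through graded ethanols to water.
3. I will perform the antigen retrieval specified on the antibody's datasheet, since formalin can mask epitopes, then cool and rinse the slides.
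4. I will block for an hour in serum from the secondary antibody's host species.
5. The primary goes on overnight at 4°C, at its validated dilution.
6. The next day I will wash three times, apply a fluorescent secondary for an hour in the dark, and wash again.
7. I will mount in antifade medium with DAPI and use the nuclei to identify airways and alveoli.
8. I will set the exposure just short of saturating the brightest cells and hold it there for every slide.

I will call a cell positive when its staining follows its outline and clearly exceeds that of the same structure in the saline lungs and the slide without primary. Then I can report where those cells lie in each animal.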